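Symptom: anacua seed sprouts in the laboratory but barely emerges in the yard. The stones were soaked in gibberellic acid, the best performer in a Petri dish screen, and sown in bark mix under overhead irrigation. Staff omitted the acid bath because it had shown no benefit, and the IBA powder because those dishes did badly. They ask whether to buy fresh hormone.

The telling detail is that intact stones moved from closed dishes into draining mix. Irrigation may remove gibberellin before enough gets inside, although that mechanism is unconfirmed. The discarded steps could succeed together outdoors, so restore them in a yard test. Scarify for a time calibrated to anacua, neutralize, wash and dry; soak in gibberellin and dry; then dust with IBA. Compare this with untreated stones, single treatments and acid plus gibberellin, using around 70 stones apiece. Select on live seedlings after no less than two months.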